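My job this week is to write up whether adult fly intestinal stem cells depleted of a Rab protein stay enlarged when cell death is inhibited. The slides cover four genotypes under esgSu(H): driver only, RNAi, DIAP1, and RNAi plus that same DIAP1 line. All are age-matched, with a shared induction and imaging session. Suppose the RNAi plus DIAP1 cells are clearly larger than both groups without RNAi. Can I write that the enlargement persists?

I would hesitate if my only reference were the driver control. DIAP1 by itself enlarges these stem cells, and bigger cells have more convoluted outlines with or without it, so the inhibitor could pass for a surviving phenotype. For a shape claim, I could also compare cells of similar size.

But my question is about area, and my slides include the same DIAP1 line alone, handled in parallel. Cells clearly larger than those exceed what the inhibitor line produces. Given that result, I will write that the enlargement persists under DIAP1.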